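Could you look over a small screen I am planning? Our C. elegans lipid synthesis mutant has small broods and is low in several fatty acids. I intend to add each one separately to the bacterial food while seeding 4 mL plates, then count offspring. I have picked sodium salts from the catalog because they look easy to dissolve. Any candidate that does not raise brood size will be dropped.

Change the order to high-purity methyl esters, or you risk discarding the right candidate. Free fatty acids stirred into food at seeding can give false negatives where esters rescue, and your salts become those same species in buffer. The concern about salts is an inference, so compare forms side by side if you need to settle it. It does not apply to the established practice of casting salts into agar with detergent.

Dissolve each ester to 100 mM in ethanol and freeze the stocks under inert gas. Try 50 µM first, then titrate. Multiply the desired concentration by the agar volume and divide by the stock concentration, which gives 2 µL for each 4 mL plate. The lawn volume does not enter this calculation. Add the stock to the bacteria, seed without delay, and give controls 2 µL of ethanol.

Keep candidates that improve broods even partly. Drop one only after washed worms show that it, or its products, reached the animals.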